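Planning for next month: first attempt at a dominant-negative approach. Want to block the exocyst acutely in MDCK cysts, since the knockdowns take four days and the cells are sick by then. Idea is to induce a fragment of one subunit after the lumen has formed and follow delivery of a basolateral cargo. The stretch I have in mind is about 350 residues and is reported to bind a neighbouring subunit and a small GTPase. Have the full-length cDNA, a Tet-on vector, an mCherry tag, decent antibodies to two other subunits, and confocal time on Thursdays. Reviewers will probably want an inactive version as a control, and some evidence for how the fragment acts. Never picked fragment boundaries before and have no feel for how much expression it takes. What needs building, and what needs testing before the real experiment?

I'd build inducible mCherry fusions of the fragment and a binding-defective version, plus mCherry alone, and validate them in monolayers first.

1. Choose boundaries from AlphaFold and an orthologue alignment, cutting in poorly conserved loops and keeping helical bundles whole. Try the reported stretch and two variants, tagged through a flexible linker.
2. For the inactive control, mutate two or three conserved surface contacts per binding site. Also mutate each site separately, because the fragment could sequester the GTPase and affect its other effectors.
3. Make stable, sorted pools in tetracycline-free serum. Test 10 to 1,000 ng/ml doxycycline over 4 to 24 hours. Expect to need a substantial excess over the endogenous subunit, perhaps tenfold, and reject variants that aggregate.
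4. Pull down mCherry to confirm that the fragment binds both partners and the equally expressed control doesn't. Check that each single-site mutant keeps the other partner, using the exact fragment you'll induce. If it touches that partner at two sites, test against versions of the partner lacking each in turn, since one surviving contact can hide loss of the one needed for inhibition. Use your subunit antibodies to test whether complex assembly or localisation changes. Rescue by full-length protein would support competition.
5. Repeat the titration in cysts, choosing the earliest effective time with junctions and lumens intact.

Follow newly made cargo, using RUSH or temperature-sensitive VSV-G, since existing surface protein will mask a block. Include an apical cargo for comparison. Inducing on Wednesday evening should suit Thursday imaging.

Start cloning now, as stable lines take three to four weeks. If no fragment inhibits, degron-tagging an endogenous subunit gives depletion within hours.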